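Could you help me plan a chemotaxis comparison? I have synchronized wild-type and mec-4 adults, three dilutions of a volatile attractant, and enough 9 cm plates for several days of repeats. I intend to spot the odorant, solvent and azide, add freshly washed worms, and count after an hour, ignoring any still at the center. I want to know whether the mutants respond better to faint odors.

Put the worms down first. Washing makes mec-4 animals huddle for around 15 minutes while your attractant fades, which could conceal a better response. Ignoring the center still leaves late starters in your counts.

Give both strains 15 minutes without odorant or azide, and look to see that they have separated, since that estimate rests on one allele. Then apply attractant and solvent, followed 5 minutes later by azide at both spots. Leave every plate equally long, beyond 2 hours, and use only trapped worms to calculate (odor − control)/(odor + control).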